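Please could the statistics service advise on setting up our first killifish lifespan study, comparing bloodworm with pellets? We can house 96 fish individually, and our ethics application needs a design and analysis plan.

We suggest 48 fish per diet, giving about 80% power to detect a hazard ratio of 0.55 (two-sided 5% significance, 88 deaths). Subtler effects could be missed.

- Rear fish identically, accustom them to both foods, then randomise at maturity within sex and hatch batch.
- Balance diets across shelves and water systems. Fix rations and feeding times, and weigh fortnightly, since intake may differ.
- Check daily. Count predefined humane endpoints as deaths, assessed blind where possible, and censor accidental losses and final survivors.
- Set an end date, perhaps 12 months for turquoise killifish, depending on strain.
- Prespecify Cox regression stratified by sex and batch, reporting the hazard ratio, 95% confidence interval and Kaplan-Meier curves. Include restricted mean survival time in case the effect changes with age.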